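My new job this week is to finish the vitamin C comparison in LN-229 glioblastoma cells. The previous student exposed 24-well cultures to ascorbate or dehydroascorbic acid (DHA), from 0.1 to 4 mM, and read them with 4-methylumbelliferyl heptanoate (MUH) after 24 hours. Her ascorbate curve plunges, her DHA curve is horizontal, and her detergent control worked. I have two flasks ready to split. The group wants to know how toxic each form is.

The horizontal curve is the one I need to test. MUH tells me how much esterase activity a well contains, and I can equate that with cell number only if activity per cell is unchanged. At a few millimolar DHA, glioblastoma biomass can be down by as much as half while MUH hardly moves. The remaining cells might be more active, though that explanation is untested. Detergent and ascorbate show that the assay detects severe damage, but they cannot vouch for it under DHA.

I will therefore measure protein with sulforhodamine B (SRB) in the very wells I read with MUH.

1. I will seed separate 24- and 48-hour plates, keeping controls within both assays' linear ranges and including blanks. I will image parallel wells for counts, starting before dosing.
2. After treatment, I will wash with PBS, add 100 µg/mL MUH in medium lacking serum and phenol red, and incubate for up to an hour at 37 °C. I will excite at 355 nm and read at 460 nm.
3. Straight afterward, I will wash twice with cold PBS, fix with 10% trichloroacetic acid at 4 °C for 30 minutes, rinse four times with water, and dry.
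4. I will apply 0.4% SRB in 1% acetic acid for 10–30 minutes, rinse with 1% acetic acid, and dry again.
5. I will dissolve the dye in 10 mM Tris base and subtract absorbance at 620 nm from that at 520 nm.
6. For each assay and dose, I will report 100 × (treated − blank) / (untreated − blank).

Should SRB and counts fall while MUH holds, I will follow them and describe DHA as active but weaker than ascorbate. Slower growth also leaves fewer cells, so I would need a dead-cell stain to claim killing. The evidence for this gap is narrow, and if MUH matches my counts throughout, I can use it alone for these conditions afterward.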